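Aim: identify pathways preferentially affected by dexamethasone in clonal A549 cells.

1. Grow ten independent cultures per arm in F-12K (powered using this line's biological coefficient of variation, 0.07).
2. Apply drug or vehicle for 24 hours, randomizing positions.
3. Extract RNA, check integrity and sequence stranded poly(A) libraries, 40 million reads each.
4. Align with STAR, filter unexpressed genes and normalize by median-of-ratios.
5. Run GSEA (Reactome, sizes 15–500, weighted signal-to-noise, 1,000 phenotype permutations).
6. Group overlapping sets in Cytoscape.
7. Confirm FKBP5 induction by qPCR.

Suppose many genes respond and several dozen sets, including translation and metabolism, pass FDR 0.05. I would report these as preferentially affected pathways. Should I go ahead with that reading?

Calling a pathway preferentially affected means that its genes respond more than other genes do, so it matters what else determines their rank. Signal-to-noise divides the difference in means by the summed standard deviations, which include both biological and counting noise. Your biological coefficient of variation of 0.07 contributes a relative variance of about 0.005, while counting contributes roughly one over the mean count. Counting noise therefore dominates below about 200 reads, a range that includes many expressed genes even in libraries of 40 million.

As rough estimates, total variation is 23% at 20 reads, 10% at 200 and 7% at 2,000. The same modest fold change can thus score about three times higher in an abundant or long transcript. When many genes respond, sets rich in high-count genes, including translation and metabolism, can reach the extremes without responding more strongly. Some GSEA implementations floor the standard deviation at 20% of the mean, which would considerably reduce this bias, so its size depends on your software and input scale.

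Phenotype permutation does not resolve the problem, because shuffling labels models no treatment effect, rather than a widespread response shared equally among pathways. Median-of-ratios normalization corrects library scaling and should be adequate unless changes are heavily one-sided, but it does not equalize precision across genes. Cytoscape handles redundancy, and FKBP5 confirms that the drug worked, but neither establishes preference.

I would hold off on that reading, because there is a real risk that some sets stand out through more precise measurement. Make one change: test each set's log fold changes against those of random gene sets matched for mean read count, and call only the survivors preferentially affected. I am fairly sure this check is warranted, although translation and metabolism may well pass it.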